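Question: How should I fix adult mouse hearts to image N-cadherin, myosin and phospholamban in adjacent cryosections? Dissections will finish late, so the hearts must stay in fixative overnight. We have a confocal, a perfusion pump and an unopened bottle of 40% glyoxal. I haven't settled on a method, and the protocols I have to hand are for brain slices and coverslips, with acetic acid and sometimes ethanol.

Best answer: Notice that none of your sources concerns the tissue you will use. When several protocols share an ingredient, it begins to seem essential, yet their agreement says little about a specimen that none of them was written for.

Acetic acid is such an ingredient. In mouse heart, 0.8% is enough to reduce N-cadherin signal-to-noise around sixfold, and the strong brain formula, 9% glyoxal with 8% acid, also shrinks fibres and wipes out sarcomere staining. Sarcoplasmic reticulum staining suffers less, so passable phospholamban images could lead you to blame your other antibodies. These effects are unexplained, and the evidence is still narrow.

Begin without either additive. Put 3.75 mL from your bottle into 46.25 mL of PBS to make 3% glyoxal, and note its pH. Flush the left ventricle with PBS, follow with fixative, and leave the heart immersed overnight at 4°C before washing and cryoprotecting. Judge each of the three targets separately, with short and overnight paraformaldehyde controls. If one disappoints, try acid and ethanol one at a time against that plain baseline.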